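The Canadian FRAX calculator is meant to estimate ten-year fracture risk, so that treatment goes to those who need it. Yet it puts everyone with a previous fracture into one class. The higher risk of people with multiple old fractures is watered down, and some wrongly fall below treatment thresholds. Any figure fitted to a mixed class can misrepresent a distinctive part of it.

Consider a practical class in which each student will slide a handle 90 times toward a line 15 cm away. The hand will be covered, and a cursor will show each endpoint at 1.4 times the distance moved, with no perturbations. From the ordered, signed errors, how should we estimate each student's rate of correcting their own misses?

These observations also look like one class while containing two, and a common coefficient will blur the distinction. The trials correspond to the patients, and those made after mastering the magnification are the subgroup that would be underrated. At first, students will overshoot repeatedly and by a lot. Such errors dominate a regression and reduce its rate, so a bad first guess would pass for feeble correction.

FRAX can be patched with set multipliers, but this bias varies between students, so the trials must be separated. Early ones measure acquisition, and the rate belongs to the steady state. Calculate a robust mean and 95% confidence interval for errors 81 to 90, then 80 to 90, and so on back to the start. Take the window with the narrowest interval, distrusting it if it is very short or still drifting. Within it, robustly regress error change on current error, with an intercept, and report minus the slope.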